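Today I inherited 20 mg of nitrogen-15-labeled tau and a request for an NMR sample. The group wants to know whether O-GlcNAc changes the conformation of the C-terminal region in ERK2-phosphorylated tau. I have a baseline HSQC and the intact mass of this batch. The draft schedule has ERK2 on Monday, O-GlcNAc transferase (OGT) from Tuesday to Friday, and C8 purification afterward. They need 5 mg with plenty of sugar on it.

What catches my eye is that the column comes after the kinase. By then the tau will be a mixture of phosphoforms, which probably explains why C8 stops enriching the glycosylated molecules. I would be stuck with whatever occupancy OGT had reached. The roughly 1.4-fold help that phosphate gives OGT is a modest return for losing that separation.

I am rewriting the schedule to begin with three days of OGT and UDP-GlcNAc. Next I will heat, spin and run the supernatant on C8, using 20–40% acetonitrile in 0.1% TFA over 25 minutes. For each narrow fraction, the mean sugar count is its MALDI mass minus that of my labeled starting tau, divided by 203 Da. I will keep the best fractions, desalt the rest and put them through OGT and C8 again.

Two rounds should leave around 6 mg averaging two sugars per molecule. I will desalt that, phosphorylate it and keep all of it. ERK2 should add about as much phosphate as usual, though I will check sites near the sugar against an unglycosylated control.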